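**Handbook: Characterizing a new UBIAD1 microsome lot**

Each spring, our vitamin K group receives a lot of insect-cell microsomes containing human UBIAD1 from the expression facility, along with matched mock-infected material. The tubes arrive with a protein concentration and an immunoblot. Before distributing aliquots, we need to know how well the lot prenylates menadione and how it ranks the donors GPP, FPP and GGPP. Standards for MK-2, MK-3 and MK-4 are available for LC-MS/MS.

The main decision is how much magnesium each donor gets. The usual prenyltransferase supplement suppresses microsomal MK-4 formation from GGPP while stimulating the GPP and FPP reactions up to 30 mM. A single magnesium-rich mix therefore tilts the ranking toward short donors.

1. **Prepare 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and no divalent metal.** MK-4 formation is expected to peak without added magnesium, at pH 8.5–9.0. DTT is essential, presumably because it reduces menadione.
2. **For every donor, set out tubes with 0, 0.1, 1, 10 and 30 mM added MgCl₂.** One donor's curve cannot stand in for another's, and omitting zero hides the full loss with GGPP.
3. **Include mock-infected and DTT-free tubes.** These reveal background and should contain little product.
4. **Incubate 5 µg protein with 100 nM deuterated menadione and 100 nM donor in 1 mL for three hours at 37 °C.** The label distinguishes newly made product.
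5. **Stop with ethanol, add internal standard, extract with hexane and run LC-MS/MS.** Adding the standard before extraction corrects for recovery.
6. **Calculate the GGPP loss as 1 − (supplemented rate / unsupplemented rate).** Look closely at 0.1 and 1 mM, because small additions cannot be assumed harmless. A rising FPP curve beside a falling GGPP curve argues against general enzyme damage.
7. **Adopt a supplement only where it raises activity.** Rank donors both in one common buffer and at their separate optima, recording magnesium each time, because apparent preference depends on it.
8. **Describe the zero condition as "no added metal."** Microsomes retain some Mg²⁺, so a claim of metal independence needs chelation and add-back.
9. **Verify pH and magnesium responses for each preparation.** Findings vary among laboratories. Purified enzyme at high GGPP can favor magnesium and neutral pH, and chelator-washed material may need metal restored.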